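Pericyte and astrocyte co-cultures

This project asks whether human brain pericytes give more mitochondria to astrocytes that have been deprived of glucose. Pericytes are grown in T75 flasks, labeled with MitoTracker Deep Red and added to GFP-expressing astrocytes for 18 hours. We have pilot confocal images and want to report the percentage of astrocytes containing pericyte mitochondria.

Start a day early. Freshly stained pericytes release dye even after rinsing, and this labels the astrocytes' own mitochondria, mimicking transfer.

1. Stain attached pericytes with 100 nM dye in 10 mL complete medium for 20 minutes at 37°C.
2. Rinse with PBS, then five times with 10 mL medium, to remove extracellular dye.
3. **Leave them in 12 mL dye-free medium for 24 hours, or at least overnight.** This step matters most, because loosely held dye escapes before astrocytes are present. Always use the same interval.
4. Discard the medium, rinse, trypsinize, neutralize and spin. Wash the pellet twice in 10 mL medium so that released dye stays behind.
5. Add pericytes to astrocytes at 1:1.
6. In every run, also culture stained and unstained pericytes above astrocytes in separate 0.4 µm inserts for 18 hours. Both sets of astrocytes should look equally dim. This checks the interval, which has limited supporting evidence.
7. Score discrete labeled mitochondria in confocal stacks. Confirm key findings with a mitochondrially targeted fluorescent protein, since dye alone might still cross cell contacts.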